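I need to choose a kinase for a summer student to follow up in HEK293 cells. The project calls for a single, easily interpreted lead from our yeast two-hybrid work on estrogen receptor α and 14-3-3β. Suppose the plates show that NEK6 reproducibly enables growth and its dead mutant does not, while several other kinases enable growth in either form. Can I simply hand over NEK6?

Colonies appear whenever bait and prey come together, so growth with a dead kinase says only that the reporter doesn't need normal activity. Activity can still matter in human cells, as it does for overexpressed PAK5 with this pair. If I wanted a full candidate list, I would have to keep such hits open.

But this project needs one clear lead and can afford to lose the rest, so the ordinary filter serves. I'll set the others aside and give the student NEK6 to confirm in HEK293 cells.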